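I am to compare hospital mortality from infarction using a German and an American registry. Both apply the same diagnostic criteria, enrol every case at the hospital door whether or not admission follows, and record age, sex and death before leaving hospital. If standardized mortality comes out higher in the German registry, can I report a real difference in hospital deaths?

Two separately assembled datasets make me ask what each has dropped. In brain imaging, deleting more corrupted frames from some people than others can bias comparisons of their connectivity. The trouble requires a step that removes observations unequally. Inpatient billing supplies one, since American emergency deaths may be billed as outpatient visits, leaving Germany looking worse.

These registries have no such step. A patient who dies ten minutes after arriving is already enrolled in either country, whatever bill follows.

I will divide deaths by all enrolled cases, keeping same-day stays, and standardize by age and sex. If the confidence interval excludes equality, I can report higher mortality in the German registry, without claiming that care caused it.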